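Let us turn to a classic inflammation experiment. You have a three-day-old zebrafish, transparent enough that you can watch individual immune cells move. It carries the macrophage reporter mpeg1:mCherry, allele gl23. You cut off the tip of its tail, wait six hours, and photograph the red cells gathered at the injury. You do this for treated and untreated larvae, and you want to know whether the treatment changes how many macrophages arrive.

Before you count anything, ask what makes a cell red. In this line, some neutrophils make mCherry too. Add a neutrophil reporter, and you should expect something like a seventh of all labeled cells at this wound to show both colors.

Imagine eighteen macrophages alongside six red neutrophils. You write down twenty-four. Now imagine a treatment that keeps neutrophils away. You write down eighteen and announce that macrophages fell by a quarter, although every one of them arrived. A sharper microscope would give you the same wrong answer.

So even when you care only about macrophages, breed in mpx:GFP, allele i114, and pick offspring with both reporters. Collect red and green stacks through the entire tail, with single-reporter siblings to establish thresholds and reveal bleed-through. Fix your counting area, say from the end of the caudal vascular loop to the wound margin.

Then sort the cells, one optical slice at a time, separating any that overlap. Call red-only cells R, green-only cells G, and cells filled with both colors D. A red cell that merely contains green specks remains R. Each larva's macrophage count is R, and its neutrophil count is G plus D. For every group, also record D divided by the sum of all three. D divided by R tells you how much red alone would have overcounted.

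Why call D neutrophils? Swallowed material would sit in compartments, whereas these cells are evenly colored. They also respond to Cxcr1/2 inhibition as neutrophils do. Film them briefly, and they should be quicker, rounder and less wandering than red-only cells. Back up any major macrophage finding with a csf1r reporter, leaving out pigment cells.

Finally, the evidence here is narrow, and we do not know whether the signal reflects native mpeg1 expression. Expect only a couple of percent overlap with the color-swapped reporters or at laser-injured hearts. Measure it afresh for each line, injury and timepoint.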